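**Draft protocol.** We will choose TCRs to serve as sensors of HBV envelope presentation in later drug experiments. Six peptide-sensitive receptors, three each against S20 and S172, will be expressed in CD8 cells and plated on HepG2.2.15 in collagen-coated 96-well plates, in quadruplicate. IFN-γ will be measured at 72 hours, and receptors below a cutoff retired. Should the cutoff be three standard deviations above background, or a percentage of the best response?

**Comments.** Either rule assumes that the sole test cell gives every candidate something to detect. Yet two peptides from one protein can reach the surface in very different amounts, and no statistical threshold separates a poor detector from an inadequate stimulus.

On HepG2.2.15, S20 responses are strong, whereas S172 receptors can give nothing despite recognizing processed antigen elsewhere. Both cutoffs could retire all your S172 sensors, and scaling to the best S20 response would penalize even weak positives. Sparse envelope and modest avidity are a plausible explanation, but the host cell may matter too, and the evidence is limited.

A miss on one antigen-positive line is insufficient to retire a TCR, so change both antigen level and background within the initial screen:

1. Run HepG2.2.15 beside high-envelope HepG2-SML and stable HLA-A2 HeLa transiently transfected with full-length, epitope-matched S.
2. Titrate TCR-positive cells from 1:1 to 1:50. Add a viability readout, because HepG2-SML can be killed with little IFN-γ.
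3. Set each target's cutoff from its antigen-negative counterpart, excluding receptors that react to those cells.
4. Treat a target as informative for S172 only once an S172 receptor passes on it, and likewise for S20.
5. Retire nonresponders only on informative targets, and rank the remainder within each epitope.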